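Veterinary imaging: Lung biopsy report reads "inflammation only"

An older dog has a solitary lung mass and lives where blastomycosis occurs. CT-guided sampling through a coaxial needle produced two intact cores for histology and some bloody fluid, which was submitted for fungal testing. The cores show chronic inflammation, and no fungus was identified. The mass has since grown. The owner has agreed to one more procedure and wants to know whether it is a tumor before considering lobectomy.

The usual response is simply to take more cores. That is reasonable, but they can miss again while tumor cells in the fluid go unexamined.

After coring, aspirate through the introducer before withdrawing it. Keep some fluid sterile for microbiology and fix the rest in formalin for a cell block. Although less sensitive by itself, this can reveal cancers absent from the cores, so act on malignancy in either. Two negatives do not exclude it.

Limited human evidence suggests roughly halved misses. The gain in dogs is uncertain, so compare each specimen with any eventual surgical diagnosis.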